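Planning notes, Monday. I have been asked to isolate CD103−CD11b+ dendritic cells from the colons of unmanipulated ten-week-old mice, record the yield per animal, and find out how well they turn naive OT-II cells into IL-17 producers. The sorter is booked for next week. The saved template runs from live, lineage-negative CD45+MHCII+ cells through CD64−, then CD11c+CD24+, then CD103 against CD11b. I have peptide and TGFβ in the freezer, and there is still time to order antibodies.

A quick run on that template would overstate my yield and could understate how well the dendritic cells (DCs) induce Th17 cells. Colon contains macrophages that pass all those gates and are poor Th17 inducers. They lack CD64, F4/80, CD88 and CX3CR1. They do carry CD14, but so does a Th17-inducing DC subset that I want. Between them, the two fill nearly a third of the gate, and I need CD26 to tell them apart.

So I will order CD14 and CD26 and keep both out of the dump channel. I will add CD88 too, for a brighter stain of ordinary macrophages and transitioning monocytes. I must cut the same region from each colon, because the mix differs between its ends.

At the sorter, I will begin with live, lineage-negative CD45+MHCII+ cells, drop anything with Ly6C, CD64 or CD88, and narrow to CD11c+CD24+ and then CD103−CD11b+. Then comes the plot that matters most, CD14 against CD26. Staining controls will set the lines, with CD103+ DCs anchoring the CD14−CD26+ corner and conventional macrophages anchoring the CD14+CD26− corner.

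I want three tubes. CD14−CD26+ cells are my conventional DCs, CD14+CD26+ cells are the colon-specific DCs, and CD14+CD26− cells are the atypical macrophages, kept for comparison. Each animal's yield is its parent gate count times its own fraction in the two CD26+ gates. I will record that before pooling and will not borrow a fixed percentage.

Equal numbers from each tube go into culture with naive OT-II cells, peptide and TGFβ. I expect IL-17 mainly in the DC wells.

Only one laboratory has described this split, and precursor tracing is still lacking, so I will save cells for microscopy and zymosan uptake. The macrophages should be vacuolated and eat avidly, while the DCs should have dendrites and eat little. If we later move to colitis, I will need to validate the gates afresh.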